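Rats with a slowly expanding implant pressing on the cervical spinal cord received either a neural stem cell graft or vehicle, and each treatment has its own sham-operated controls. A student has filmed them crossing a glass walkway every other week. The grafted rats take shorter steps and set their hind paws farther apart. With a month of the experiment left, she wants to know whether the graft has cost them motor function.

**Do the footprints establish weakness?**

No. A graft could preserve movement while heightening pain. Sore rats guard their paws with short, wide steps, so the stronger group can look worse.

**What should accompany each remaining recording?**

Measure von Frey withdrawals and tail flick latency in every group, including shams.

**How should she rank motor capacity?**

Compare endpoint swim speed and rotarod time against matched shams. Water unloads the paws, and rotarod waits until the end because training might act as rehabilitation. If grafted rats perform better but are more sensitive, suspect guarding.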